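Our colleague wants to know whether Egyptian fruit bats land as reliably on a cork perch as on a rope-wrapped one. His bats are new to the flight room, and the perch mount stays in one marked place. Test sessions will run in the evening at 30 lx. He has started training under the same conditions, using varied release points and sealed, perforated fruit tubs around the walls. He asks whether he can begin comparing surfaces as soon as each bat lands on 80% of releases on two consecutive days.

Rejecting this plan because training and testing share one light level would be a mistake. That choice causes trouble when naive Egyptian fruit bats must learn a perch's location in near darkness, around 1 lx or less. They may fail to acquire the task there, probably because they cannot see enough of the layout. For such experiments, one trains to criterion at about 28 lx and then again at the dim level.

His sessions run at 30 lx, so the bats already have suitable light for learning, and they will be tested in that same light. A second training stage would serve no purpose.

He should carry on as planned. Keep the mount fixed, continue varying the releases, and give three minutes of rest after landings. When a bat meets his two-day criterion, present cork and rope in balanced order with equal rewards. Record overall success and direct landings separately, and compare the surfaces within each animal. The lamps can stay at their present setting throughout.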